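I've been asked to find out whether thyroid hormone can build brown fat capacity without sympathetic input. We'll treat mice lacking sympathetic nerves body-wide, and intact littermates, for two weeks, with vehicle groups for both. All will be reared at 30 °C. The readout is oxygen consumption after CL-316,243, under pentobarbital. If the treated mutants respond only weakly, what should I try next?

The obvious objection is that cold would give the controls a head start, but our rearing temperature rules that out. I'm less comfortable with treating a sweeping intervention as though it subtracted one thing. Whatever else depended on the missing component fails too, and I would add that to the importance of my favorite function. It reminds me of the S6K1 inhibitor that lowers tubulin acetylation: this looks like a need for kinase activity, yet the drug may also deplete a form of the protein that works without catalysis.

What else have my mice lost, then? They lack the reflexes that support cardiac output and blood pressure, and I'd be giving them a cardiopulmonary depressant. That is probably why such mice can show a large deficit under pentobarbital with perfectly good brown fat. I could conclude that the hormone needs nerves when it had worked without them.

So before raising the hormone dose, I'll measure them awake. Each gets 90 minutes alone at 33 °C, a saline injection to capture handling, and the same settling interval. Then I'll give CL-316,243 at 1 mg/kg subcutaneously, record for three hours, and check activity. If a deficit persists, I'll digest fresh brown fat and compare the groups' respiration side by side, at baseline and with 1.25 µM agonist.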